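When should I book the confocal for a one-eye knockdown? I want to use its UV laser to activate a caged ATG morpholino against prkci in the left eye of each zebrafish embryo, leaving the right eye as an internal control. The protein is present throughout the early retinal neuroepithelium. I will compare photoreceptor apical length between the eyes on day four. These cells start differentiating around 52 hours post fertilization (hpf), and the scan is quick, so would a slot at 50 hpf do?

A fast scan does not give you a fast knockdown, so book for about 30 hpf. The laser controls where and when the morpholino is freed, but it does nothing to the kinase those cells have already made. Binding the message and running down that stock can take close to a day, just as it would under a lamp. Scan at 50 hpf, or even 42, and your two eyes will probably match whether or not the gene is needed.

Use scan time = event onset minus about 22 hours. That lead rests on limited evidence, so bracket it with groups at 24, 30, 36 and 42 hpf. Take the latest one in which the treated eye shows a clear defect and orderly layers. Residual protein probably protects layering for a while after the scan.

Fix some embryos at 52 hpf and compare antibody staining between eyes. If it is equal, normal morphology tells you nothing. Also check your laser dose, keep unscanned injected siblings, and count photoreceptors.

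If the intervention really has to start at 50 hpf, use a kinase inhibitor, which acts on existing protein, although bathing the embryo sacrifices your control eye.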